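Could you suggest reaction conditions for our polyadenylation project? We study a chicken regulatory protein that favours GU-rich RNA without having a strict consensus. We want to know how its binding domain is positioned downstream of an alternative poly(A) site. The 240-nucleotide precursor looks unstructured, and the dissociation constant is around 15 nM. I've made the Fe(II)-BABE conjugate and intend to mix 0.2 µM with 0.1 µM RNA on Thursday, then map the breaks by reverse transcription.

A quick map from that mixture could present incidental GU contacts as meaningful while obscuring the real site, because nothing keeps your protein off the rest of the precursor. I would proceed as follows.

1. Supplement the reaction with 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Although extract quenches some radicals, it can sharpen the pattern, probably by filling weak sites with competing proteins.
2. Raise the conjugate to 0.9 and 1.2 µM. Your planned dose may fall short amid competitors.
3. Allow 30–45 minutes at 30°C, cool, and treat on ice for ten minutes with 5 mM fresh ascorbic acid and 0.025% peroxide. Quench and reverse transcribe.
4. Divide normalized intensities by those from mock-conjugated cysteine-free protein in the same extract, which also reveals any processing of your precursor. Values from 2 upward are strong, and those of 1.2–2 need replication.
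5. Verify that mutating the GU element abolishes the cuts.

The benefit is unquantified and known from just one splicing regulator, so include extract-free tubes on Thursday.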